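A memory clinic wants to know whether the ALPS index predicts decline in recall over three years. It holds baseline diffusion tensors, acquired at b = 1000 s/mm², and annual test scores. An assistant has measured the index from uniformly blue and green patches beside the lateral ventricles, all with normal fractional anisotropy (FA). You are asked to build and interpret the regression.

**What would most analysts try first?**

They would regress decline on the existing indices. However, left–right fibres inflate these despite reassuring colour and FA.

**What should precede the regression?**

Blacken the colour map wherever λ2/λ3 (middle over smallest eigenvalue) exceeds 1.8, checking this empirical limit against known crossings. Blinded to scores, reposition the regions in the surviving blue and green tissue. Model both sets of indices.

**What if the association weakens?**

Tract structure may explain part of it. That remains uncertain, since blackening can also exclude genuine perivascular diffusion.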